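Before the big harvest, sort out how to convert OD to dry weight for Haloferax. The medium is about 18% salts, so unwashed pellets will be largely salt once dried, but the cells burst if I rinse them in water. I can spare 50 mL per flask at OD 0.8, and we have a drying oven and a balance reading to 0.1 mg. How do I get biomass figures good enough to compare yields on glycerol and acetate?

Use ash-free dry weight. You dry the pellet with its salt, burn off the organic matter and take the loss as biomass. It does mean borrowing a muffle furnace, which most soil or chemistry labs have.

Pellet each 50 mL sample, wash once in the medium's salts without carbon source, and drain thoroughly. Transfer it to a prefired crucible or aluminum pan with a little water, since lysis no longer matters. Dry at 105°C to constant weight, then ash at 450 to 500°C for about four hours. Cool in a desiccator before each weighing and work quickly. Expect very roughly 15 to 25 mg, which suits your balance.

Magnesium salts retain water in the oven and lose it in the furnace, mimicking biomass. Run wash solution blanks and subtract their loss, scaled to each sample's ash.

Make separate conversion factors for glycerol and acetate from at least three flasks each, because cell shape and storage polymer affect OD. Dilute OD samples in the same salts, and calculate yields per mole of carbon consumed.

Without a furnace, weigh pellets wet and dry and estimate salt from the water lost, using dried wash solution as the reference. That is approximate, so check the comparison against total protein.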